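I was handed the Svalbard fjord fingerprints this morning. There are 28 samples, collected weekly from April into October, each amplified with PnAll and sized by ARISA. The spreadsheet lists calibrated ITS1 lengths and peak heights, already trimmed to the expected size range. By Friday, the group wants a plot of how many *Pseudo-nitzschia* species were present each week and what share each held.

I need identities first, because an in-range peak need not be *Pseudo-nitzschia*. PnAll also amplifies *Fragilariopsis oceanica*, common in Arctic water, at 190 bp. Keeping it would add a false species and shrink every real share. Unknown peaks could be other polar genera. I'll count only species whose peaks are verified by sequencing for this region, and divide by their summed heights. The 190 bp signal and the unknowns get separate columns. Then I'll add the unknowns back for an upper richness estimate and an alternative denominator, sequencing any that change the seasonal pattern.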